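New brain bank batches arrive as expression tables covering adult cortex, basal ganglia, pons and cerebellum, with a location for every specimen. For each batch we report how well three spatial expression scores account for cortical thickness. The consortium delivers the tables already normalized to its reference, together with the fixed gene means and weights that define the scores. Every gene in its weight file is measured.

Removing noncortical specimens early can weaken gradients that you are training against position, because it removes informative regional contrasts. These weights and the normalization are already fixed, so each specimen's score is independent of which others you retain.

1. Keep just the cortical rows, as only they have thickness values.
2. Compute T = (X − supplied means) × supplied weights, which preserves the reference scale.
3. Average scores and thickness in matching parcels, then regress thickness on all three.
4. Run spin tests and a coordinates-only model, since location alone can produce agreement.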